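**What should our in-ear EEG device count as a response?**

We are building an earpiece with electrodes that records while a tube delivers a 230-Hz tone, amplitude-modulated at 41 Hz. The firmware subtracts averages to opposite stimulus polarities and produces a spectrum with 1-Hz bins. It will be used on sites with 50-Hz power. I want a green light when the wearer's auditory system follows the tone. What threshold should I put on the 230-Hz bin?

**Best answer**

Watch 189 and 271 Hz too. Modulation creates these sidebands, and some healthy wearers may respond detectably at one while 230 Hz stays buried in noise. Both avoid your mains harmonics.

For all three bins, compute power relative to the average of 20 nearby bins containing neither hum nor other responses. Turn the light green if any ratio tops 4.54, which shares a 5% false-positive allowance across three tests. Display "not detected" only after all three fail. Verify this on your hardware with silent and blocked-tube runs.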